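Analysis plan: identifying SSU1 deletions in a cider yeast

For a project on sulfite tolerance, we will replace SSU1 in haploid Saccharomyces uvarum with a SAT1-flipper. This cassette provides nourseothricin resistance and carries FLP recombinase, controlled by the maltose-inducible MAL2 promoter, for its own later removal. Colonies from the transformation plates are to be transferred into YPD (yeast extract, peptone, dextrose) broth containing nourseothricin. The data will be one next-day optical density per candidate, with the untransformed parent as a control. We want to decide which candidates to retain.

A list of winners based on turbidity could leave out correctly built strains. In Saccharomyces cerevisiae W303, cells with this cassette at the SEF1 gene grow on nourseothricin agar but poorly in nourseothricin broth. Whether S. uvarum with an SSU1 insertion shares that behavior is unsettled. If it does, a nearly clear tube would be misread as a failed transformation. We will therefore assess genotype and culture conditions separately.

1. Candidates will be selected and maintained on YPD agar with 10 or 75 µg/mL nourseothricin, at a dose that prevents growth of the parent.
2. PCR across the insertion junctions will determine which candidates are correct.
3. One verified clone and the parent will be started at equal density in YPD broth with 0, 10 and 75 µg/mL drug, and streaked on agar at those same doses. We will record optical density the next day and plate growth after two to three days.
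4. If the clone grows well in broth at a concentration that stops the parent, that broth will be adopted.
5. If good selective growth is confined to agar, the clone will be retained on plates. Scraping patches from selective agar will be our first attempt at obtaining more cells.
6. Should liquid still be required, we will dilute the clone's drug-free culture and spread equal volumes on agar with and without drug. Similar counts will permit short drug-free cultures. A much lower count on drug will keep the work on plates. To look for cassette excision, we will test individual colonies from the drug-free plate with PCR primers flanking the cassette.

The results table will give PCR status for every candidate, with broth performance reported separately as a guide to handling. Every PCR-verified clone will be retained, whatever its optical density.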